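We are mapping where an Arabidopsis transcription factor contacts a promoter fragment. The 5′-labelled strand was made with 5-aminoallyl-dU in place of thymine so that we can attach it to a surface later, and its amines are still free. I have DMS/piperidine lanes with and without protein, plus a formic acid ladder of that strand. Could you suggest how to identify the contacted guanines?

Start by marking every aminoallyl-dU as an expected band. This residue breaks after either treatment followed by piperidine, so expecting thymine-like gaps would put your contacts on the wrong guanines.

Match the ladder to A, G and aminoallyl-dU, and both DMS lanes to G and aminoallyl-dU. Then compare only the guanines with and without protein. A persistent aminoallyl-dU band inside the footprint says nothing about guanine exposure.

The evidence is slim and comes from aptamer DNA, so confirm the pattern in your duplex by probing an ordinary thymine-containing copy.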